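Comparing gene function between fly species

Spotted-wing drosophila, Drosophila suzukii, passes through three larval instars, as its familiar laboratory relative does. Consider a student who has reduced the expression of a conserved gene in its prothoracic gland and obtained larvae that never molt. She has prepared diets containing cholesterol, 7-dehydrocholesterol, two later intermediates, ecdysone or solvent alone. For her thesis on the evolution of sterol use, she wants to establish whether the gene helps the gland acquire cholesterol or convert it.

Most people would begin by counting second instars and testing cholesterol against solvent. Yet a positive result fits either role. Partly silenced glands still make some hormone, and loading them with an early sterol can take the majority of larvae through a single molt even when conversion is weak at many points. Such animals typically stay small and go no further.

Instead, record the most advanced instar on every diet just before normal controls pupariate, and keep the cholesterol cultures to see whether they finish development. Confirm that ecdysone yields plenty of third instars. Then calculate (compound − solvent)/(ecdysone − solvent) from the third-instar proportions and plot the values in pathway order.

A plot that starts near one, with normal development on cholesterol, suggests a problem with acquisition or trafficking. A plot that leaps from low to full rescue locates the last limiting conversion. A sloping plot suggests that many conversions are weakened.

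These interpretations come from a few D. melanogaster knockdowns, and differences in dose, absorption or stability may also produce a slope. Check them in this species by measuring biosynthetic transcripts in isolated ring glands.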